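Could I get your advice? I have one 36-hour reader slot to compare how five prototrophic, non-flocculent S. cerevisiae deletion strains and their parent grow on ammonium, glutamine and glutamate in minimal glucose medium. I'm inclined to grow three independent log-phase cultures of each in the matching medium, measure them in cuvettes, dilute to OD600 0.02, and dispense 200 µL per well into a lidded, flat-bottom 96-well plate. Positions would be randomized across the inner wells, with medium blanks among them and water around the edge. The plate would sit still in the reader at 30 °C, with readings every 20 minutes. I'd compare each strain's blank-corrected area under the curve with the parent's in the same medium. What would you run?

The main thing to question is leaving the plate still, because yeast will settle. Non-flocculent cells dispensed into flat wells should form a fairly even layer, though, and give reproducible curves. Gentle shaking can gather cells in the centre and make readings worse. Oxygen will be limited, but these cultures will mostly ferment their glucose, and none of your three nitrogen sources needs oxygen for assimilation as proline would.

Evaporation over 36 hours should be modest with 200 µL, a lid and a water border, and randomization keeps remaining position effects from tracking strain. Lid fogging is possible, depending on how your reader heats, but the scattered blanks should reveal it. Nitrogen carryover and adaptation lags are unlikely to matter with log-phase precultures in matching medium, and prototrophy means there are no amino acid supplements to provide competing nitrogen.

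Area under the curve combines lag, rate and yield, and the reader will compress high densities, so small late differences may be understated. That is acceptable for an overall comparison with the parent in the same medium, particularly as you are setting the inocula from cuvette readings. At doubling times of two to three hours, 36 hours should cover the growth phase comfortably, and a much slower mutant would still show up as a smaller area. Your 54 cultures also fit the 60 inner wells, leaving two blanks per medium.

I would run it exactly as you have described.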